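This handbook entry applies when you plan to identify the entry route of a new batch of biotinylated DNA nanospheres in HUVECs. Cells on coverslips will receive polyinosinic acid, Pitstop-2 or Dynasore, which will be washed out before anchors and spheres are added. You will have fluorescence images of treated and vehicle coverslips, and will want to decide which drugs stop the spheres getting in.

1. Pretreat for 30 minutes at 37 °C in basal medium with 400 µg/mL polyinosinic acid, 10 µM Pitstop-2 or 120 µM Dynasore. Include vehicle controls as the baseline.
2. Wash, anchor, wash and add spheres for 30 minutes at 37 °C. Use one buffer, because it affects binding and uptake.
3. Wash, fix and stain with streptavidin-AF488, then wash, permeabilise and stain with streptavidin-AF647. Never omit the first stain. These drugs lower surface signal too, for reasons still unclear, so a weak internal signal cannot prove blocked entry.
4. Count nuclei and express both signals per cell and per cell area, since sparse or shrunken cells dim an image. If you find either, repeat with lower doses or gentler handling.
5. Compare each dye with its own control, because their intensities are not interchangeable. Where healthy cells maintain surface signal, interpret uptake normally.
6. Where they lose it, first try titrating spheres on vehicle coverslips to match, because uptake depends on binding. Record any remaining deficit as impaired entry, and otherwise assign no route.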